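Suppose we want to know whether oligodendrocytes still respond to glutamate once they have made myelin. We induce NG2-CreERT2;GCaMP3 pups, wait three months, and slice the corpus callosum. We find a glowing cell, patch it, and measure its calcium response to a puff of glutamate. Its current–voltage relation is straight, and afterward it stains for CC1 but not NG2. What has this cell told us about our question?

Most of you would file it under myelinating cells and start averaging responses. Yet a cell acquires that straight line and those markers before it wraps an axon. And remember how we found it: it glowed. In these mice, GCaMP3 fluorescence wanes with maturation, so our eyes lead us to younger cells, even in adult white matter. This one is probably still differentiating.

To find out, put biocytin in the pipette and stain for myelin basic protein, or MBP. Give the primary antibody four nights with 1% Triton, and confirm that myelin beside the cell stains at the same depth. Step through optical sections about 0.3 µm apart, because callosal myelin overlaps everything in a projection. Only continuity with MBP+ sheaths earns the name myelinating. Without that evidence, write "differentiating, putatively premyelinating," and say how you chose the cell.

The fading has only been described qualitatively, in this one reporter system. Test it by asking whether anti-GFP reveals myelinating cells that native fluorescence missed.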